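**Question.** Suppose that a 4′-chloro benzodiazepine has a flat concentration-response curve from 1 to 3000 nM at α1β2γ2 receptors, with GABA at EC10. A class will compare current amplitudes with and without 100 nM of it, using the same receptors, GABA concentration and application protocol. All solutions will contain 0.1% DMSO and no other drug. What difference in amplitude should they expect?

**Model answer.** Solvent effects can be dismissed because DMSO is matched throughout. Amplitude does, however, pool several processes, and a steady total need not mean steady contributions. In worms, scavenger cells can stay equally bright while stimulated neurons apparently release a fluorescent peptide, probably because background secretion and degradation obscure the addition.

This compound might potentiate at the benzodiazepine site while inhibiting elsewhere, so calling it inactive would require full curves with flumazenil. The class, though, wants only the net amplitude, under the conditions that define the flat curve. Any opposing actions will balance just as before, since nothing is added to disturb either. They should make the ordinary paired comparison, without flumazenil, and expect little or no difference.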